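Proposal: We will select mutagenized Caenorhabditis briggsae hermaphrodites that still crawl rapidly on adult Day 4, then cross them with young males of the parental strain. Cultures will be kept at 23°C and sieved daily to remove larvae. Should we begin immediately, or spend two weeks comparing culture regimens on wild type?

Review: Young descendants are unlikely to pass for vigorous elders, given the daily sieving. My concern is that recovery depends on parents chosen late in life. When fertility is fading, correctly identified individuals can vanish without descendants, and here a fast crawler with no brood is a mutant lost.

Take the two weeks, and include a treatment you might instinctively exclude. In C. elegans at 23°C, 25 µM FUdR from 48 to 72 hours after egg preparation, followed by withdrawal, can raise progeny from Day 4 matings. That finding is thinly supported and unexplained, so a benefit in C. briggsae is only a suspicion.

Match the stage, giving one day of exposure from about late L4, then wash onto seeded, drug-free plates. Compare pulsed and untreated animals on Day 4, each with and without young males. Count viable offspring per mother and the fraction producing any. If the effect carries over, the pulsed, mated group should lead, and you should then use both pulse and males in the screen.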